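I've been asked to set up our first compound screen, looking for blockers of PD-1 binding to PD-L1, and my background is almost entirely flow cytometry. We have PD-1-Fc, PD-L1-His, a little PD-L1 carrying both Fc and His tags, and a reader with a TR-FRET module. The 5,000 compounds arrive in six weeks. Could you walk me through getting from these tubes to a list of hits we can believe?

Build a TR-FRET assay with PD-1-Fc and PD-L1-His, and buy some His-tagged Fc of the same species and isotype for spotting false hits. Think of the assay as a two-colour stain without washes, where signal appears only when the labels are close together. Order a europium or terbium anti-Fc donor matching your Fc species, a compatible red anti-His acceptor, and white low-volume 384-well plates. Get BMS-202 as a control inhibitor for human PD-L1, since therapeutic antibodies would compete for an anti-human Fc reagent.

In the first fortnight, titrate the proteins against each other from about 0.3 to 100 nM in 20 µL, using PBS with 0.1% IgG-free BSA and 0.05% Tween-20. Follow the supplier's antibody concentrations and reader settings, and check whether your donor needs potassium fluoride. Read the 665/620 nm ratio at one, two and four hours. Choose the lowest concentrations giving a stable signal around five times background. Unlike in flow, excess protein lowers the signal because it saturates the detection antibodies.

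Next, check tolerance to 1% DMSO, run a BMS-202 curve, and test plates of uninhibited and fully inhibited wells on three days. You want Z′ above 0.5, calculated as one minus three times the summed standard deviations divided by the difference between the means.

Screen at 10 to 20 µM, which takes 16 plates with 32 of each control per plate. Give compounds 30 minutes with PD-L1 before adding PD-1, then the antibodies. Use one lot of each reagent, and spin plates before reading. Pick compounds giving over 30% inhibition and lying three standard deviations beyond the DMSO wells.

Retest those in triplicate alongside wells containing only His-tagged Fc and both antibodies, diluted to give a similar signal. It holds both labels itself and contains neither partner, so real blockers should leave it alone. Don't reject hits on your double-tagged PD-L1 alone, since a real binder might change its signal, possibly by altering how PD-L1 molecules associate. If you run it too, match its concentration to the Fc control. Keep compounds that lower it but spare that control, and check their binding to PD-L1-His by surface plasmon resonance or thermophoresis.

Run ten-point curves on survivors, rebuy the best as powder, and confirm by flow, measuring PD-1-Fc binding to PD-L1-expressing cells with a viability dye. This is a difficult target, so even one or two confirmed compounds would be a good result.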